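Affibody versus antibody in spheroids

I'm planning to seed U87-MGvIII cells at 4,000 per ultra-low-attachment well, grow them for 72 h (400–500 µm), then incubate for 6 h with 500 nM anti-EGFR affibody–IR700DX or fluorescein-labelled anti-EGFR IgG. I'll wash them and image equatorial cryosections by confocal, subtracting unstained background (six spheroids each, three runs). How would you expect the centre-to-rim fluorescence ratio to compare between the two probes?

The straightforward expectation is a higher centre-to-rim ratio for the affibody. At roughly 7–9 kDa with its dye, against about 150 kDa for IgG, it diffuses faster and passes more easily through the narrow spaces between cells. Both probes will be captured by receptors as they move inward, which slows their advance in these receptor-rich cells. At the same molar concentration, though, the affibody supplies molecules to that advancing front faster, so it should get further in 6 h. The IgG should be concentrated in the outer few cell layers.

What could undo this is a dead core. Necrotic tissue can lose receptors, trap probe nonspecifically or fall out of a section, and the central signal would then say little about penetration. To overturn the comparison, the dead region would need to fill much of your central measurement area and either erase the affibody signal or selectively collect IgG.

That is unlikely here. Your spheroids have a radius of 200–250 µm, close to the rough 150–200 µm over which oxygen typically supports cells, and they are only three days old. Some central hypoxia is plausible, and the largest may contain a few dead cells, but substantial necrosis is more typical of older spheroids above roughly 500–600 µm. Both probes also meet spheroids of the same age and size, and the IgG would still have to cross the living, receptor-rich shell before anything in the core could trap it.

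The original expectation therefore holds. Expect the affibody to give a clearly higher centre-to-rim ratio, probably still below 1, and the IgG to give a bright ring around a centre near background. Taking the ratio within each section cancels the difference in dye brightness, and cutting through the equator avoids the signal loss with depth that affects intact spheroids. The size of the gap will depend on affinity and receptor density.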